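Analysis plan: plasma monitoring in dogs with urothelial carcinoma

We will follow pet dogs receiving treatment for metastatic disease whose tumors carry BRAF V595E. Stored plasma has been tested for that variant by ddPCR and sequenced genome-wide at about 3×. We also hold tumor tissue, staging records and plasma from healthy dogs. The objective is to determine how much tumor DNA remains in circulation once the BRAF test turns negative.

BRAF-negative draws will receive a full copy number analysis, because the absence of one variant sets no ceiling on tumor DNA overall.

1. We will configure ichorCNA for the canine genome and check that each tumor has copy number changes to detect.
2. We will divide the healthy dogs between a normalization panel and a separate test group. That test group, plus treated dogs with independent evidence of minimal burden, will define our floor. This step governs every later call, and healthy animals alone could set it too low.
3. Draws within the floor's range will receive no numerical burden. A score of zero will not count as clearance.
4. Draws far above it will be considered possible PCR misses and checked against the dog's tumor profile, neighboring samples and staging.

With human plasma, this software sometimes stalls near 5% and often falls much lower. Neither behavior can be assumed for dogs, so we will also inspect BRAF-positive draws for estimates that stop declining as allele fraction falls. These analyses will not establish sensitivity for residual disease.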